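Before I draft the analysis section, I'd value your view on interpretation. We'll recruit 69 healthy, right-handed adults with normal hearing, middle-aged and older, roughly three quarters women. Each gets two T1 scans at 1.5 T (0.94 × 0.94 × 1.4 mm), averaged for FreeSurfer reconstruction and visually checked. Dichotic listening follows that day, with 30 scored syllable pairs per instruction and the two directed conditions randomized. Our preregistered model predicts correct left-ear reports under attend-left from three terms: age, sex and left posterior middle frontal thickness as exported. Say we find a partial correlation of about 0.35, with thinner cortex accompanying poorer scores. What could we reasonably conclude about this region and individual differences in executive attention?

I'd start with the size of the effect. With 69 people and two covariates, a partial correlation of 0.35 gives p of about 0.004 and a rough 95% interval of 0.12 to 0.54. Thickness would account for about 12% of the variance remaining after age and sex, and preregistration means that you haven't picked the best of many regions.

Does it matter that thickness goes in without adjustment for intracranial volume? To produce this correlation alone, head size would need substantial links to both variables, for instance about 0.6 with each. Cortical area and volume scale strongly with head size, but thickness scales only weakly. Sex already absorbs some head-size variation, and there is little reason for the remainder to predict syllable reports strongly. Adjustment should barely move the estimate, so I'd keep your model.

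As for the task, right-handers usually favour the right ear, and reporting the left on instruction requires overriding that bias. That makes the score a reasonable, though not pure, index of executive attention. A single-region, cross-sectional analysis describes an association, so the wording should stop short of causation, thinning over time or uniqueness to this region.

You could reasonably conclude that, among healthy middle-aged and older adults, thinner left posterior middle frontal cortex is moderately associated with poorer attend-left performance, independently of age and sex, consistent with this region contributing to individual differences in executive attention.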